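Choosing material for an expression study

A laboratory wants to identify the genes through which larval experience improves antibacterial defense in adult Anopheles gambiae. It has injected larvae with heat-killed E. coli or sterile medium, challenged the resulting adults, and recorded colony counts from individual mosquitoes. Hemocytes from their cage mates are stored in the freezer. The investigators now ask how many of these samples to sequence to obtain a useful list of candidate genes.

A search for protective genes requires mosquitoes that are protected. Examine the colony counts first. Adults given killed bacteria as larvae may be indistinguishable from wounded controls, apparently because the stimulus does not endure through metamorphosis. More sequencing cannot repair this.

If the counts are alike, rear new material. Inject early fourth instars with about 34,000 live, tetracycline-sensitive E. coli in 69 nL. Alongside them, raise untreated larvae and larvae given medium, killed cells or undegradable microspheres. Challenge some five-day-old adults with a resistant strain and plate on tetracycline after 24 hours. Live cells and beads should leave less than half the control load. Once this is confirmed, sequence cage mates from at least three independent cohorts, keeping the sexes separate.

Favor genes that respond to both live cells and beads but to neither injury nor killed cells. Persistence remains a lightly tested explanation, which these comparisons help to check. Also plate unchallenged adults without antibiotic, since surviving larval bacteria would mean that expression reflects continuing activation and cannot be attributed to memory.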